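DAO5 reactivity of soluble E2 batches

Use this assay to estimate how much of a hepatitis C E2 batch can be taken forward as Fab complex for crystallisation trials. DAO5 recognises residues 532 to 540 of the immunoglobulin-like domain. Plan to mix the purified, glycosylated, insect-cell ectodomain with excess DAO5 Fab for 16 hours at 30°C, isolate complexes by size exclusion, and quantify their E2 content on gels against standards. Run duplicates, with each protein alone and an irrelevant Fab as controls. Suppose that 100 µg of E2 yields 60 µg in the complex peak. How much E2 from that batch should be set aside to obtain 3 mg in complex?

Your estimate depends on whether the small assay sends E2 down the same paths as the preparation will. In the incubation, E2 can bind Fab, remain free or aggregate. Residues 532 to 540 may be poorly accessible in some molecules because of folding or nearby glycans, and sixteen hours at 30°C could let the domain open and be trapped by Fab. That would matter if you were treating 60% as the fraction with the epitope exposed at the outset. You want the amount recoverable as complex, though, so molecules captured during the incubation count just as well, provided you repeat that incubation.

On the column, some E2 stays in the free peak, some may run in the void, and some is lost on surfaces or in discarded peak edges. Your 60 µg already includes those losses. Free E2 or its oligomers could overlap the complex and inflate the figure, but the E2-only and irrelevant-Fab runs would reveal any substantial contribution. On the gel, reducing conditions separate the Fab chains from E2, and standards made from the same glycosylated E2 cancel its staining bias. I see no reason to discount the measured recovery.

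Scaling up could change the outcome if you raised the protein concentration sharply, promoting aggregation, or overloaded the column and had to cut the peak more narrowly. Both are avoidable by keeping concentrations and relative column loading similar. Surface losses usually become proportionally smaller at larger scale.

Set aside 5 mg of E2, since 3 mg divided by 0.60 is 5 mg. That should give about 3 mg of E2 in complex, with the bound Fab adding to the total mass. Scale the reaction fiftyfold using the same batch, buffer, Fab excess and 16 hours at 30°C. If you need 3 mg after final concentration for the drops, roughly 5.5 to 6 mg would allow for that additional handling.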